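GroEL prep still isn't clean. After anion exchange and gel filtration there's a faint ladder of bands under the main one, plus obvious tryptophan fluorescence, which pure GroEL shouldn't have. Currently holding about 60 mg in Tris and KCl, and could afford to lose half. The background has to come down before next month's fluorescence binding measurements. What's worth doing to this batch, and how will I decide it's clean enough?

The ladder and fluorescence most likely come from substrate proteins bound to GroEL, so release them before repurifying.

- Incubate with 5 mM ATP and 10 mM magnesium chloride for 30 minutes at room temperature, then gel filter with ATP present.
- If fluorescence persists, try Affi-Gel Blue or anion exchange in about 20% methanol, piloting on 5 mg.
- Exchange thoroughly into measurement buffer, since leftover nucleotide alters substrate binding.

Excite individual fractions at 295 nm and pool those with the lowest buffer-subtracted emission near 340 nm per milligram. I'd accept a stable background below about 5% of your expected signal at the highest GroEL concentration, subtracting matched blanks. Finally, check an overloaded gel, and confirm that the protein remains a 14-mer with normal ATPase activity.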